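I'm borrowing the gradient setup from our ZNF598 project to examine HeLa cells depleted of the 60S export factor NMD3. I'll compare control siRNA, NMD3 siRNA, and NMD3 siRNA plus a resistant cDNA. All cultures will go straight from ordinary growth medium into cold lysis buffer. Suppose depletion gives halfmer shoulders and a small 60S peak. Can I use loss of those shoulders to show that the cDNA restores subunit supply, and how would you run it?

Yes, halfmers are the right readout. They can mislead when used to judge ZNF598 activity in human cells treated with collision-inducing anisomycin, because they can persist there without ZNF598. Your cultures come straight from ordinary medium, and your question concerns the supply of 60S subunits. Halfmers are valid evidence of the unpaired 40S subunits that a 60S shortage leaves on mRNA.

1. Grow all three groups in parallel, with independent triplicates, and harvest them at similar subconfluent densities. Crowding or starvation lowers translation and makes shoulders harder to compare.
2. Confirm depletion and re-expression of NMD3 by immunoblot. A failed rescue means little if the protein was never restored.
3. Lyse on ice in buffer containing magnesium, cycloheximide and RNase inhibitor. Clear the lysates and load equal A260 units.
4. Use 10–50% sucrose containing 150 mM KCl, 5 mM MgCl₂ and 100 µg/ml cycloheximide. Spin at 36,000 rpm for 3 hours at 4°C in an SW-41Ti rotor, keeping the three groups in the same run.
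5. Record the A260 traces and subtract a blank gradient. Find the shoulders on the heavy side of the 80S and small polysome peaks.
6. Integrate each shoulder with the same boundaries for all samples, and divide by the area of its parent peak. This helps keep an overall change in ribosome loading from being mistaken for a change in halfmers.
7. Calculate the free 60S to 40S ratio as well. A shortage of large subunits should lower it, and rescue should raise it again.
8. Compare the rescued cultures with both the depleted and control cultures across replicates.

You don't need an anisomycin time course or a ZNF598 knockout for this question. If the shoulders shrink toward control levels and the subunit ratio recovers, conclude that the cDNA restores 60S supply.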